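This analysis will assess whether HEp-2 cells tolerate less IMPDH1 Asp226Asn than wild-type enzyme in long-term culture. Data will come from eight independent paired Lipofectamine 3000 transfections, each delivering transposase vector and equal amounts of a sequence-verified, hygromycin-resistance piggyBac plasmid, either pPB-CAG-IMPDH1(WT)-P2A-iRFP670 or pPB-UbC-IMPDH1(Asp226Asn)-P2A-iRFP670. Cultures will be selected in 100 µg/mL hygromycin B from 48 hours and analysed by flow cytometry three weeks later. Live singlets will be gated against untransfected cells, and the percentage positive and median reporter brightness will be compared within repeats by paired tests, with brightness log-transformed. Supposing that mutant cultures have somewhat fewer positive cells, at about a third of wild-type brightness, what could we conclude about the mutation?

The obvious reading would be that cells expressing high levels of Asp226Asn are lost, leaving fewer, dimmer survivors. Poorer delivery of the mutant plasmid might mimic this, but equal DNA amounts, eight paired repeats and selection against untransfected cells make that an unlikely source of a threefold gap.

However, the constructs also differ in promoter. Wild type is driven by CAG and the mutant by UbC, which is usually weaker, often by severalfold. Because P2A couples reporter and enzyme production, this alone could give a third of the brightness and push the dimmest cells below the gate, even with a harmless mutation. Neither selection nor pairing removes a difference built into every repeat.

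We will therefore need to reclone the mutant into the CAG backbone and measure both cultures at 48 hours and three weeks. Similar early brightness followed by selective loss of bright mutant cells would support lower tolerance. From the present constructs, we could conclude nothing about the mutation, because promoter strength could explain the whole result.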